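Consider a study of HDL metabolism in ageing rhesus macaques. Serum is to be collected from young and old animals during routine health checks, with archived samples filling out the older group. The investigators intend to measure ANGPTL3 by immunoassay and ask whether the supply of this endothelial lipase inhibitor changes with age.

An immunoassay answers a functional question only if it counts the functional form. ANGPTL3 inhibits endothelial lipase in vitro as a trimer, and cultured cells secrete mostly that form. In healthy human serum, however, the largest pool is full-length monomer, which is presumed inactive because mutants that cannot assemble inhibit poorly or not at all. A total assay includes this pool. The finding is a human one, so the macaque study must test whether it applies.

The central measure is a sandwich with the same monoclonal on each side. Once captured, a monomer offers no epitope for detection, while a trimer still does. Bind the biotinylated antibody to streptavidin Meso Scale Discovery plates and detect with its ruthenium-labelled counterpart. Clone 1G12 serves for human serum, but its suitability for macaques should not be assumed.

First validate the chosen clone. Add wild-type macaque trimer to one serum sample and a confirmed monomer, such as the counterpart of human L124A, to another. After size fractionation, each should increase total ANGPTL3 in a different peak, and only the trimer should clearly increase the same-antibody signal. Correct the reagents if this fails.

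Next, sample animals in a uniform feeding state and calibrate against verified trimer. Determine ANGPTL3/8 separately, because the complex has similar inhibitory strength.

Then test unspiked sera from both ages in the routine and trimer assays with a common trimer calibrator. Agreement justifies retaining the routine assay. A much higher routine value calls for separate trimer reporting, although cleavage fragments may supply part of the excess.

Finally, since the source of monomer is unresolved, compare stored serum with promptly assayed plasma from the same bleed, verifying recovery of added trimer. Choose fresh plasma if its trimer fraction is greater. Compare the ages on trimer and ANGPTL3/8 concentrations, and present these as estimates of available inhibitor rather than measurements of inhibition in the animal.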